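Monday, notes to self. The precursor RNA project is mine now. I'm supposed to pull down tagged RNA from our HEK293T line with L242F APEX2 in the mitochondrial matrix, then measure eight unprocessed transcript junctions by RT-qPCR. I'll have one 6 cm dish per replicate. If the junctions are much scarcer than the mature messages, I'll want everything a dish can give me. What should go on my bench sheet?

I can only capture what gets tagged, so the probe is my first decision. My reflex would be to copy the proteomics conditions, with 0.5 mM biotin-phenol and a minute of peroxide. But that concentration holds back RNA yield in the HEK293T matrix, and I have none to spare.

Could I just use ten times as much biotin-phenol? I'd get more RNA, along with substantially more off-target material. Biotin-aniline is the one to raise, because at 5 mM it improves recovery with little change in off-target capture. Perhaps its radicals are quenched before they travel far, though my choice doesn't depend on that being the reason.

Will the cells tolerate it? The concentrated probe alone hardly affects viability. The complete reaction does reduce it, but I'm lysing straight away. I also gain little from a whole minute of peroxide, since ten seconds recovers almost as much.

So I'll load cells at about 90% confluence with 5 mM biotin-aniline for 30 minutes at 37°C and pulse with 1 mM peroxide for 10 seconds. Then I'll quench three times (10 mM sodium ascorbate, 10 mM sodium azide, 5 mM Trolox) and add TRIzol at once.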